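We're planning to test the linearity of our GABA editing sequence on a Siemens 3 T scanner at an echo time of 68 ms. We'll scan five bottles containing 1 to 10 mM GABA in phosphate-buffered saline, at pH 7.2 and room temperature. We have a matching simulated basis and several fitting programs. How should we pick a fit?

Whenever a model prescribes the ingredients of a signal, I ask whether it has missed any, because fitted components can swell to cover them. In brain spectra, GABA probably swells over macromolecules and a neighbouring feature at 3.2 ppm. A small residual can then favour the wrong model, so one judges component shapes and correlation with grey matter instead.

That requires extra signals to absorb. Your bottles hold only GABA, salts and water, so the basis already describes everything that resonates near 3 ppm.

Fit in the normal way with your GABA basis, let the linewidth adjust, and prefer a simple fit with noise-like residuals. Add no macromolecule term, and plot water-referenced amplitude against concentration.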